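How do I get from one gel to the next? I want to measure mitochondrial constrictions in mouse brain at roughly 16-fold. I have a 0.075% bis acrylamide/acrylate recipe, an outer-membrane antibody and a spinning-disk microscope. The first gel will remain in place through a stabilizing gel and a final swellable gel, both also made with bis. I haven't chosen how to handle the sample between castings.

Best answer: Each casting will expose your previous product to the chemistry that made it. Anything that only half reacted gets another chance, and can bridge old and new material. Because it is already attached, soaking won't extract it.

For you, that means vinyl groups hanging from bis cross-linker. The bridges they form probably reduce swelling or make it patchy, and a locally underexpanded mitochondrion could pass for a constricted one.

Consume these groups with a monomer-free radical bath before every recasting:

1. After denaturing and expanding, agitate the gel gently in 0.2% APS and 0.2% TEMED in pure water for 2.5 hours at 37 °C.
2. Wash in water for 30 minutes at 37 °C and 30 at room temperature.
3. Immunolabel, re-expand and cast the stabilizing gel.
4. Repeat the bath and washes, check the fluorescence, and cast the final gel.

The gain for your recipe is unknown, so include a neighbouring slice without the baths and compare distortion by registering images from before and after expansion.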